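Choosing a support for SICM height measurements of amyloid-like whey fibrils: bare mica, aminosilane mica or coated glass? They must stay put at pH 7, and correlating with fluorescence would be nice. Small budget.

I'd use aminosilane mica. Whey fibrils are only a few nanometres high, so you need its flatness, and at pH 7 they are net negative, so they hold poorly on bare mica but stick to amines.

1. Cover freshly cleaved mica with fresh 0.05 to 0.1% APTES in water for one to two minutes, then rinse well and blow dry. Old silane or long treatments leave lumps.
2. Dilute the fibrils to roughly 10 to 50 µg/mL in pH 7 buffer just before use, since they can clump near pH 5 and change on standing. Adsorb for ten minutes and rinse without drying.
3. Image in buffered 100 to 150 mM KCl, scanning a coated blank first and repeating one field to confirm nothing moves.
4. For fluorescence, cleave the mica very thin and fix it to a coverslip with optical adhesive before silanising. Stain with about 10 µM thioflavin T, and mark the underside to help relocate fields.

Choose polylysine or aminosilane coverslips instead if high-resolution fluorescence or TIRF is the priority, provided the blank's roughness is well below 1 nm. Polylysine on mica is a cheap fallback if APTES proves patchy.

SICM can underestimate objects this narrow, so use your finest pipettes. Charge contrast with the support also shifts where the pipette stops, even at this salt level, possibly by as much as a fibril's height. Different heights at +100 and −100 mV flag this, but averaging them won't reliably remove it, so check one sample by liquid AFM at about 100 pN if absolute heights matter.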